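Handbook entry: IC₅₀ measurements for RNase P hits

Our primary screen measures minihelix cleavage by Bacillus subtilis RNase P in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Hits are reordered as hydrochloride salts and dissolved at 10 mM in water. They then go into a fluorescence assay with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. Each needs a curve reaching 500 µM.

This transfer causes trouble when DMSO travels with the compounds. RNase P can withstand about 30% with a minihelix in high magnesium and salt, but only about 2% under the more native conditions, which can make PEG 200 stocks necessary. These stocks are aqueous, so no DMSO reaches the follow-up wells. Use the ordinary procedure.

1. Dilute each stock serially in water and add it at one twentieth of the reaction volume. This gives a top dose of 500 µM and keeps the buffer equal across wells.
2. Include wells with water in place of compound, and wells without enzyme, to define full activity and background.
3. Take slopes from the linear phase, because substrate depletion makes later readings understate inhibition.
4. Subtract background, divide by the water control and fit the IC₅₀. That control is already free of organic solvent, so it is the right reference.
5. Confirm inhibition on a denaturing gel, because compounds can alter fluorescence without affecting cleavage.
6. Report the substrate and buffer with each value, since potency may differ from that in the screen.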